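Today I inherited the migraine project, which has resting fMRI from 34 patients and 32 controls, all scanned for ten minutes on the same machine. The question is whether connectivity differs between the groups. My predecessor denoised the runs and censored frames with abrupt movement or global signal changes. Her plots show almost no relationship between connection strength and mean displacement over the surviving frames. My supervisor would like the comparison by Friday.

Those plots only describe what survived. Someone could lose many frames, look still in the remainder, and have distorted connectivity.

I need to correlate each connection across people with frames censored and proportion retained too. With equal scan lengths, those two tests are equivalent. I'll shuffle the values among participants for a null distribution and look for the conventional 95% or greater overlap between observed and null densities, for motion as well. If anything misses, I'll rework denoising or exclude extreme cases, then repeat the checks before touching the migraine comparison.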